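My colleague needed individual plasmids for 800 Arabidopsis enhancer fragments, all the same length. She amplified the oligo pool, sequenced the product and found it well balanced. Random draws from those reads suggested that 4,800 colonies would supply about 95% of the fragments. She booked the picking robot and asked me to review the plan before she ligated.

Her 95% is a best case. Cloning can badly skew a balanced pool, and extra picking barely recovers the depleted fragments. Evidence on the size of the loss is limited, but she should allow for getting only half until she measures it. She should scrape and sequence far more than 4,800 transformants, reserving sister plates for picking. Recovery after N picks is then the average of 1 − (1 − u·p·q)^N over all 800 fragments, where p is plate frequency, including zeros, and pilot clones supply the usable fraction u and perfect fraction q. Fragments beyond the plateau need remaking.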